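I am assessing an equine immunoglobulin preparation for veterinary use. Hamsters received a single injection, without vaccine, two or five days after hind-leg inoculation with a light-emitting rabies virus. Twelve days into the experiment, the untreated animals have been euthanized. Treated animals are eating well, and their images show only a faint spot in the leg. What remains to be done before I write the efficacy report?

Images like these arise when antibody restrains spread while virus continues replicating where it entered. As antibody wanes, infection may reach the brain unless host immunity controls it. Your hamsters could therefore outlive the controls and still die, even with normal immune systems.

Above all, move the report back several months. Rebound can come two to three weeks after injection, and in mice fatal disease can occur over two months after infection.

Meanwhile, image the leg, spine and brain repeatedly, treating new brain light as a warning of illness. Determine the immunoglobulin's half-life in hamsters and calculate the proportion left as 0.5^(days since dosing/half-life). If available, include treated animals lacking adaptive immunity as a benchmark for delay. Finish with quantitative RT-PCR, because imaging can overlook fewer than roughly 10,000 transcripts per microgram of brain RNA.

Give each injection day its own final survival estimate. Earlier is usually better in mice, but laboratories' findings are mixed, so verify the timing effect and relapse pattern in hamsters. No outcome here would justify delaying human post-exposure prophylaxis.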